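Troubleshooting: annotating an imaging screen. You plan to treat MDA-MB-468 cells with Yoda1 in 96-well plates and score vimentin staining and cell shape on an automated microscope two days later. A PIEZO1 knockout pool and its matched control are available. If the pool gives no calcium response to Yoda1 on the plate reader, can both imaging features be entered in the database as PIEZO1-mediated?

Put the knockout on the imaging plates too. Give it and the control either Yoda1 or vehicle, at the screening dose for the full two days, and compare their responses feature by feature. Assign to PIEZO1 only what the knockout removes.

Slow Yoda1 effects often vanish along with the channel, but labs get differing results, so your own plates must decide. In pooled MDA-MB-468 knockouts in 0.5% serum, the acute calcium rise is lost while the later vimentin and E-cadherin protein changes are only partly reversed.

Why would anything remain? Yoda1 may have other targets, or the pool may keep channel activity too faint for a calcium assay yet sufficient over days. Neither explanation is established, and you need the same wells whichever holds.

If a feature still responds, the first thing to try before calling it off-target is the same comparison in validated null clones, where any response cannot require PIEZO1. Meanwhile, enter that feature as Yoda1-induced, record any reduction in the pool, and leave the rest unassigned.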